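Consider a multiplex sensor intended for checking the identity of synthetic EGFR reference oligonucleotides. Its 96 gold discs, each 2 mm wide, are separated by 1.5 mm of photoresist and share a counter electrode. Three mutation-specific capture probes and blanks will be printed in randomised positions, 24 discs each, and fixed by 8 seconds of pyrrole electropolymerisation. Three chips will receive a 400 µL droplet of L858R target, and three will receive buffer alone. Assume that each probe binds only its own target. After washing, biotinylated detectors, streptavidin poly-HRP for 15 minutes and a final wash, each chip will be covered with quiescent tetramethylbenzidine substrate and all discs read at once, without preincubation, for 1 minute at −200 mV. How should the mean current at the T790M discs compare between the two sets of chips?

The current comes from reducing tetramethylbenzidine that bound HRP has oxidised. On chips given target, the enzyme is captured at L858R discs, while T790M discs carry only the nonspecific background that they also have on buffer chips.

All discs share one pool of substrate, so could oxidised product reach a T790M disc from a positive neighbour? In still liquid it must diffuse. With a diffusion coefficient of roughly 5 × 10⁻⁶ cm²/s, its typical displacement in 60 seconds is √(2Dt), or about 0.25 mm. The 1.5 mm gap is six times that distance, so a negligible fraction crosses it during the reading. There is no preincubation to give the product a head start, and the positive discs consume much of it as it forms. Sharing a counter electrode does not mix the signals, because each disc's current is measured separately.

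The mean T790M current should be the same in both sets of chips, within noise, and close to that of the blanks.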